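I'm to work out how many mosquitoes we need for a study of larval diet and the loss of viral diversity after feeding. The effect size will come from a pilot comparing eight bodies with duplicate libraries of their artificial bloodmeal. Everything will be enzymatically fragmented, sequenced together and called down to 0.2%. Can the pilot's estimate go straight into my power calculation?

That estimate rests on tallying uncommon observations and believing each one. When nearly everything examined is ordinary, even infrequent misreadings pile up. I remember that wildlife surveys make too many plots look inhabited by occasionally taking stale droppings for fresh ones.

My empty plots would be invariant sites. If they looked variable mainly in the meal, I'd overestimate the drop in diversity and could budget too few mosquitoes to detect the real one.

And bloodmeals can be lopsided in just that way. Certain batches carry extra low-frequency G>U calls, probably from oxidation in blood, with no acoustic shearing involved. The evidence covers only one virus, so ours may differ, but agreeing duplicates won't tell me, as they share a batch.

So I'll first compare all twelve substitution types between the meal and the co-sequenced bodies at matched depth, separating G>U from C>A. If the meal alone is enriched, I'll have the stock sequenced and calculate the sample size from that baseline.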